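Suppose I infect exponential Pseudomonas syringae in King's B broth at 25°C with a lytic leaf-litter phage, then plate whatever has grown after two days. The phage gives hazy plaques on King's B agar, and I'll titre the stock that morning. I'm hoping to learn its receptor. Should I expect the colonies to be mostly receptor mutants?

A decayed stock is the usual fear, but your same-day titration covers it.

The haze interests me more, because it may mean that many ordinary cells survive in this medium. Wherever the environment keeps a target sparse, survival stops being good evidence of a genetic change. I therefore suspect that many of your colonies will be parental, and that sequencing them would reveal no receptor.

The precedent is P. aeruginosa PAO1, where LUZ24-like phages can select mutants in acetate minimal medium while failing in LB. The probable reason is that exponential LB cells carry only a tenth or so as much Psl receptor. Even there, labs get mixed results, and it can't tell us which broth suits your host.

Find that out before selecting. Inoculate King's B and two minimal media at 10⁵ CFU/mL, with and without phage at MOI 1, and record growth until the controls level off. Divide each infected curve's area by its control's. Take a medium with a low ratio and obvious clearing, and use it from preculture to final retest. True receptor mutants should then leave nearly all phage unbound after ten minutes, while the parent removes much of it.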